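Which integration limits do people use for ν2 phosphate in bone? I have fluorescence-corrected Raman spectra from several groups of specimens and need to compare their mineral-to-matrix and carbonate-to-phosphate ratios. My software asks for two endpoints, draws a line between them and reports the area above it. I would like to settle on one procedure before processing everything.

No pair of endpoints isolates the mineral, because an organic shoulder centred near 393 cm⁻¹ overlaps the band. Wide limits include it, raising mineral-to-matrix and lowering carbonate-to-phosphate. An endpoint at 380–410 cm⁻¹ sits on it, lifting your line and discarding real signal.

Switch to peak fitting across 375–500 cm⁻¹, with any residual baseline drawn from about 374 to 500 cm⁻¹. You need five Gaussians, none negative. One represents matrix and stays between 388 and 397 cm⁻¹. Four represent phosphate and begin near 420, 430, 450 and 460 cm⁻¹, with widths bounded to stop them spreading into the shoulder. Optimise on your averaged spectrum, then constrain individual fits close to those positions and widths.

Calculate each area as 1.0645 × height × full width at half maximum, and report only the sum of the phosphate four, without interpreting them separately. The excluded area should rise and fall with amide III.

If noise makes the fits unstable, integrate 410–460 cm⁻¹ above that same wide baseline and state that matrix still contributes, perhaps a tenth to a fifth of the area. That estimate is thinly supported and is no correction factor; demineralised bone lets you check your own.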